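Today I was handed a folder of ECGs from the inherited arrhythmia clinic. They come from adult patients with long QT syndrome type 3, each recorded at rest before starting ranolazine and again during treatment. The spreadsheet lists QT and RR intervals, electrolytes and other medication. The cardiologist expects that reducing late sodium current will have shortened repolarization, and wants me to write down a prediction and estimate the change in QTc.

Is there any reason to doubt the expected direction? Ranolazine can prolong repolarization while inhibiting late sodium current. That happens in adult mouse ventricular myocytes at 30 µM, presumably through other currents, and there I would choose eleclazine to test the role of late current.

These recordings, however, come from people with long QT syndrome type 3. Human ventricles rely on different repolarizing currents, and ranolazine is known to shorten QTc in this condition. I will predict shortening and run the ordinary paired analysis.

I will check the intervals blind to treatment, using the same lead and the same rule for the end of the T wave. I will apply one rate correction throughout, Fridericia's, which divides QT by the cube root of RR in seconds. For each patient I will subtract baseline QTc from treated QTc, then report the mean difference with its 95% confidence interval, noting changes in electrolytes or other drugs. A decrease can be read as consistent with late current block, just as the cardiologist proposes.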